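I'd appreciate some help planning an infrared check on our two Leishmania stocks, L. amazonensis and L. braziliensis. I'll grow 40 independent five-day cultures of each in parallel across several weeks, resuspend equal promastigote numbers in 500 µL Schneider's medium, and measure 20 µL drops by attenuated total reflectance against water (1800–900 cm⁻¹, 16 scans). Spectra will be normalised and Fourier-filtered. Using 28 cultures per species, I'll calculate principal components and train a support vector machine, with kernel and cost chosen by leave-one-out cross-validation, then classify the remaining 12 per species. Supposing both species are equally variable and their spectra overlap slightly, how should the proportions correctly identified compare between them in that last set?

The important detail is that you choose the kernel and cost using only the 56 training cultures. Trying several settings can flatter the winning cross-validation score, but the 24 held-out cultures play no part in that choice, so they remain a fair test. For tuning to favour one species systematically, you would need some asymmetry, and here the class sizes, variability, cell numbers and growth schedule all match.

The proportions correctly identified should therefore be about equal, and both high given only slight overlap. Each test culture is worth about eight percentage points, so a split such as 11 of 12 versus 10 of 12 would be ordinary sampling variation.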